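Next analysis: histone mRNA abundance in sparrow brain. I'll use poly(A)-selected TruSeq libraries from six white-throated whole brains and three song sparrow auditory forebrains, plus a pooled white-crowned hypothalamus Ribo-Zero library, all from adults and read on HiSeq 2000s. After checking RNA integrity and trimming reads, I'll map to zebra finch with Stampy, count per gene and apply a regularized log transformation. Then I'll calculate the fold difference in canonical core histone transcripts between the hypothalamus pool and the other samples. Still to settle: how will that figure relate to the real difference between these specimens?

A canonical histone mRNA in an adult brain is made mainly in one of the few dividing cells. Its 3′ end is cut just after a stem-loop, and it normally receives no poly(A) tail. After death, stalled replication may hasten its decay during the wait for preservation. Unequal delays could shift its abundance even with good overall RNA integrity, although prompt preservation should limit this.

The decisive minutes come after extraction. In a TruSeq poly(A) preparation, the intact molecule meets oligo(dT) beads, has nothing to bind with, and is washed away. In the Ribo-Zero preparation, the probes remove ribosomal RNA and leave it in solution to be sequenced. The poly(A) libraries retain only carryover and the minority of histone transcripts that are polyadenylated. Those may be a larger share in nondividing tissue, but they remain an unrepresentative subset. Replacement variants such as H3.3 are polyadenylated and escape this loss.

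Real differences in cell division between regions or species are possible, but the capture bias could easily match or exceed them. Because library method coincides with both species and tissue, neither normalization nor the regularized log can separate these effects.

The calculated figure will therefore strongly overstate histone abundance in the hypothalamus relative to the other samples, roughly by severalfold to tens of times, and could show enrichment where none exists. A valid comparison requires ribosomal depletion for every sample, or random-primed RT-qPCR on the original total RNA with primers matching all the species.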